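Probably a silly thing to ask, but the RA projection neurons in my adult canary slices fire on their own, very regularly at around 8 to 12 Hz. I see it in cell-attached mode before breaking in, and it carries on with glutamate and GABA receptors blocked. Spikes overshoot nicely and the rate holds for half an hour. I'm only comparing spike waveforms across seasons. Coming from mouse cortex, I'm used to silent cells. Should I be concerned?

No, that's what healthy RA projection neurons do. They are intrinsic pacemakers, and regular firing at 8 to 12 Hz that persists with synaptic transmission blocked is typical in adult songbird slices. Seeing it before break-in, with a steady rate and overshooting spikes afterward, is good evidence that it isn't injury.

For your comparison, note each cell's spontaneous rate, since it can vary with season and can itself affect spike shape. Measure waveforms soon after break-in at a consistent temperature, and if rates differ between seasons, also compare them at a common rate set with a little holding current.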